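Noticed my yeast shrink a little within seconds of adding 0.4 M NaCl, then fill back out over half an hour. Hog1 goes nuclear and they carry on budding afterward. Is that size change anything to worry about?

No, that is the normal response to 0.4 M NaCl. Water leaves within seconds because the medium is suddenly more concentrated than the cytoplasm. Hog1 then becomes active, and the cells make and retain glycerol, which draws the water back in. Recovery over half an hour followed by budding is just what healthy cells should do. Hog1 should also move back out of the nucleus as they regain their size, and a brief pause in the cell cycle is expected.

You can carry on as you are. If you are measuring fluorescence, bear in mind that shrinkage concentrates everything and makes cells look briefly brighter, so use total signal per cell for expression and a nuclear to cytoplasmic ratio for Hog1.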